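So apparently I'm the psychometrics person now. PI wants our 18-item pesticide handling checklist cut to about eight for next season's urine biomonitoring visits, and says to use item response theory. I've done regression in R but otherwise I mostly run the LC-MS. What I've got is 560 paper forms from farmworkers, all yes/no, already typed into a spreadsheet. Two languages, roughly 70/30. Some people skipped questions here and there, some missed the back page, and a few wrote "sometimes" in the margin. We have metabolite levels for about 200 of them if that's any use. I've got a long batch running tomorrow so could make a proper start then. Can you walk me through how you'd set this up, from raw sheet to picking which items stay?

I'd fit a two-parameter logistic model using R's mirt package.

1. Code safe practice 1 and unsafe 0. Set blanks and "sometimes" to NA, keeping incomplete forms.
2. Set aside items answered over 95% one way.
3. Run mod <- mirt(items, 1, itemtype = "2PL"), then residuals(mod, type = "Q3"). Keep one from each pair over 0.2 above average.
4. Compare languages using multipleGroup() and DIF(), dropping items that differ substantially.
5. Choose eight with slopes above roughly 0.8, covering varied difficulties and exposure routes.
6. Rerun with "sometimes" as unsafe, then without forms missing the back page.
7. Only then compare short and full scores against log dilution-corrected metabolites, to avoid overfitting.

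If most slopes are weak, the checklist probably isn't one trait, so choose by exposure relevance instead. Print next season's on one side.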